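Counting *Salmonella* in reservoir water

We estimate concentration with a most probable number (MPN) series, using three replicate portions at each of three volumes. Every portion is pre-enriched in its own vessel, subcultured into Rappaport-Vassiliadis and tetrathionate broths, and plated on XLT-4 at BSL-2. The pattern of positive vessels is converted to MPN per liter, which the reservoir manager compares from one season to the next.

1. Streak every pre-enrichment vessel directly onto its own XLT-4 plate when you subculture it. Both broths can miss *Salmonella* that remains culturable in the vessel, and each false negative pulls the MPN down.
2. Run and plate both broths too, because direct plating has not been shown to find everything they do.
3. Incubate the plates at 37°C and check them at 24 and 48 hours, allowing for late colonies. Confirm up to three purified suspects by agglutination or PCR, as other bacteria can look similar.
4. Mark a vessel positive once if any of its plates is confirmed, since they all represent one portion of water. Mark it negative only when all three plates are negative.
5. Calculate the MPN from this combined pattern. Use identical routes all year so that a procedural change cannot pass for a change in concentration.
6. Calculate a broth-only MPN alongside it. A gap that widens in some months warns that recovery is shifting with the season. This also tests the practice locally, which matters because its support comes from limited swab work and the gain may depend on media and incubation temperatures.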